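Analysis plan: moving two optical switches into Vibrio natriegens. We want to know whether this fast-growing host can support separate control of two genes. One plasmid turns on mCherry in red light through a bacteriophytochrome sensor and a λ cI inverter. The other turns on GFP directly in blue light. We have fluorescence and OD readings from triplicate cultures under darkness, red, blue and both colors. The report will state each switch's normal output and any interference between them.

A quick analysis would take blue light alone as GFP's undisturbed baseline and credit any gain under red to stimulation of the blue sensor. Yet blue alone is when the red circuit is making cI to hold mCherry off. That repressor can lower a neighbor's expression without any designed target there.

We will therefore first label each condition by expected cI: high without red and low with it. Using background-corrected GFP per OD, we will calculate R = GFP(blue plus red) / GFP(blue alone). Competition from mCherry production predicts R below one, whereas suppression associated with cI predicts R above one. A value near one could conceal both.

We will then repeat the measurement with the red sensor lacking its inverter. If GFP stops depending on red light, the inverter is implicated, although the mechanism remains open. This control reverses the red response and can cut maximal output about sevenfold, so it does not match protein load.

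The expected direction rests on one E. coli strain. We will establish both direction and size in our own host.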